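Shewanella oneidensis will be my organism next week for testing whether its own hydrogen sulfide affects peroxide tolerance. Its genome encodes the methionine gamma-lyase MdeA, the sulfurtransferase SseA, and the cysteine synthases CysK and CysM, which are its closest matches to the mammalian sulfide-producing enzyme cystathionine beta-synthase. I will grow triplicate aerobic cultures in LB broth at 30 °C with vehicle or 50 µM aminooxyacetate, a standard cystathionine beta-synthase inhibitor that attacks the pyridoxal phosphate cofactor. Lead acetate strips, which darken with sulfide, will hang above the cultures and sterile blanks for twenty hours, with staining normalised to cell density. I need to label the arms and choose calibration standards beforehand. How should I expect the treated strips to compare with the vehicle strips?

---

Aminooxyacetate lowers sulfide in mammalian cells, but do its presumed targets here run in the same direction? CysK and CysM resemble cystathionine beta-synthase, yet their normal job is to combine sulfide with O-acetylserine to make cysteine. They consume sulfide. Inhibiting them would remove a sink, allowing more gas to escape to the strip, so the resemblance gives me no reason to expect paler staining.

Would the sources be blocked as well? MdeA uses pyridoxal phosphate and can release sulfide from cysteine, so it is vulnerable. SseA does not use that cofactor, although the transaminase supplying its substrate does. The outcome therefore depends on relative inhibition. At only 50 µM, in rich broth where keto acids can trap the compound as oximes, I doubt that production will be shut down. Continued production with weaker recapture would raise sulfide. Against that, cysteine from LB may already limit cysteine synthesis, leaving a smaller sink to lose, so a decrease remains possible.

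Could slower growth or the broth itself mislead me? Normalising to density corrects roughly for modest growth differences, and sterile blanks reveal sulfide released without cells. Neither seems likely to decide the comparison.

Will the strips register a change in either direction? Lead sulfide accumulates throughout the twenty hours and the darkening eventually saturates. Standards chosen only to cover a fall from the vehicle level could make a real increase unmeasurable. Calling the treated arm sulfide-depleted would also risk reversing the interpretation of the peroxide results.

My forecast is that the treated strips will be as dark as the vehicle strips or darker per unit of cell density, with an increase the likelier change. I hold that with only modest confidence, but I am sure depletion cannot be assumed. Label the arms simply vehicle and aminooxyacetate, and choose sulfide standards running from zero to several times the expected vehicle signal.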